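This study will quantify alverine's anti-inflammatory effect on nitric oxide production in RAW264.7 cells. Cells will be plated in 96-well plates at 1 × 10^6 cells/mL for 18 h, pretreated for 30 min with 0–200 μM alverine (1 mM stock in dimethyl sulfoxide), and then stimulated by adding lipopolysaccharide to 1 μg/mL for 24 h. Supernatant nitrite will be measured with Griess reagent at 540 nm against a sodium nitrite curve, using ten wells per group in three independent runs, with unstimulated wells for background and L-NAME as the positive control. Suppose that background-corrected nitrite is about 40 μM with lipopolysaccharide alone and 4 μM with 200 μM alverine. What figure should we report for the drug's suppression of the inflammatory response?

Reaching 200 μM from a 1 mM stock puts 20% dimethyl sulfoxide in the well, far above the usual 0.1–0.5%. Over 24 h, that will kill most RAW264.7 cells, whatever toxicity alverine adds. Dead cells make no nitric oxide, so the solvent alone could explain the fall from 40 to 4 μM, and neither L-NAME nor unstimulated wells would reveal this. The apparent 90% suppression therefore cannot be reported as an anti-inflammatory effect. We will repeat the experiment with a stock of about 100 mM, solubility permitting, match solvent at 0.2% in every well, and measure viability in parallel. Suppression will be reported against vehicle plus lipopolysaccharide, only at concentrations that preserve viability.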